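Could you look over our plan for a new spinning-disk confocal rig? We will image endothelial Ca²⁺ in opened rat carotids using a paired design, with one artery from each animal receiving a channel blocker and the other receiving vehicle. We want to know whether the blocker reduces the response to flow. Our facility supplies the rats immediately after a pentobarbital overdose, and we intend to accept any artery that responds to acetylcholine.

Settle how the rats are killed before you start. Certain pentobarbital products leave carotid endothelium almost unresponsive to flow, even after dissection and rinsing. Pairing cannot protect you, because both arteries share the exposure and your blocker would have nothing left to block. Your acceptance test would also pass them, since applied acetylcholine still works.

1. Request rising CO₂ at the approved fill rate, with death confirmed by femoral exsanguination.
2. If injection is required, obtain the brand, manufacturer, batch and excipients. Pentoject can suppress the response at a dose at which Euthatal spares it. The evidence is narrow, so check your own product against CO₂ in a few rats, and again if the supply changes.
3. Before adding blocker or vehicle, expose each artery to agonist-free flow at 2–2.5 dyn/cm². Nearly every cell should respond.
4. Apply the treatments and repeat the flow stimulus 20 minutes later.
5. Finish with 100 nM acetylcholine, scoring it separately.

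If an artery fails the initial flow test but answers acetylcholine, check the perfusion and then the drug record.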